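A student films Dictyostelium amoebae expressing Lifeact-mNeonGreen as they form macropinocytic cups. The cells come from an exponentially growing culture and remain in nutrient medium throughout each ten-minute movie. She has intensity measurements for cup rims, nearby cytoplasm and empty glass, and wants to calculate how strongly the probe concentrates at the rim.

Write intensity as I = B + kC, where B is background, C is fluorescent probe concentration and k is the optical gain. By the slug stage, mNeonGreen with a free C-terminus can lose most of its signal, pushing I toward B. That would call for placing it first or using Achilles, although labs differ and one should check one's own slugs.

These amoebae are still growing, so the construct is suitable. Subtracting background leaves kC, and dividing cancels k:

Enrichment = (rim − B) / (cytoplasm − B).

Calculate this for each cup as usual.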